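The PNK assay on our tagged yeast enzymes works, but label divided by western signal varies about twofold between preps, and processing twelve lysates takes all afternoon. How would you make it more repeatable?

I'd fix the western first, because saturated ECL on an abundant enzyme can easily produce a twofold error. Read label by phosphorimager and protein by fluorescent antibody on the same membrane, with a twofold dilution series to confirm linearity.

To locate any remaining scatter, take one lysate through three parallel IPs and load each twice. Disagreement between duplicate lanes points to detection, and disagreement between IPs to digestion, washing or labelling. If all agree, look at growth, crosslinking and lysis.

Then I'd standardise the routine:

1. Harvest at the same OD600, around 0.8, and irradiate a fixed cell density and depth in cold buffer. Warm up the lamps and dose by energy, since their output drifts.
2. Prepare lysates ahead and freeze single-use aliquots at one concentration, say 2 mg/ml. This shortens the afternoon and fixes the ratio of RNase to lysate.
3. Digest with freshly diluted RNase for an exact time, using enough to collapse the smear fully, so small differences matter less.
4. Use magnetic beads in strips or a deep-well plate with a multichannel pipette. Washing all twelve together should be your biggest time saving.
5. Remove the last wash completely and label from one master mix, for example 20 µl per sample with 0.5 U/µl PNK and 0.1 µCi/µl ATP, shaking for 15 minutes at 37 °C.
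6. Carry an aliquot of one large crosslinked reference lysate through every run. Expressing each ratio relative to it corrects for isotope decay, enzyme activity and exposure.

Keep no-UV and untagged controls, and process one replicate of every strain per day, over at least three days, so that day effects don't look like strain differences. Also run each enzyme once without PNK, since autophosphorylation or a co-purifying kinase can add variable label.

If you have no fluorescence scanner, camera-based ECL works within its linear range, though you may need to blot a diluted portion of each eluate separately.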